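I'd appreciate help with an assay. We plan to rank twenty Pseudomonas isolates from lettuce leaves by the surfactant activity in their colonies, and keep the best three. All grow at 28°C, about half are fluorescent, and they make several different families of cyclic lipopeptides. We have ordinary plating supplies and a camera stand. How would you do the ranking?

Your panel asks one assay to judge several kinds of molecule. If the reading depends partly on a journey, whatever has the easier journey will seem to have more of the property you wanted. Lung cell cultures pose a similar problem: a line covered by deeper liquid can seem slower at transporting nanoparticles, possibly just because they have farther to go.

The obvious choice for you is to mist plates with oil and measure halos, and there the journey is across agar. A mobile lipopeptide could lift a mediocre isolate into your top three and push out a better one.

Among staphylococci, the biggest halo need not belong to the most active colony extract, probably because poorly soluble peptides remain by the colony. I can't say that your isolates do this, so pair the halos with a test that needs no travel across agar. From parallel unsprayed plates, vortex each colony in 500 µL of water, matching optical densities if colony sizes differ. Measure 20 µL drops after one minute on Parafilm, alongside water and 1% SDS. Plot spreading against halo width for three independent cultures. If they agree, one ranking will do. Otherwise, retest the discordant isolates, report both values, and choose by the drops.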